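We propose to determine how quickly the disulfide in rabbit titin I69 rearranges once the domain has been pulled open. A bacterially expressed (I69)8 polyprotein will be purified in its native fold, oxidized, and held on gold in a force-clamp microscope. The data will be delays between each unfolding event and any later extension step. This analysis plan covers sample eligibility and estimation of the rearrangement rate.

Eligible samples will be oxidized overnight at 4 °C in 1 mM CuCl₂ and 0.3% hydrogen peroxide, with no EDTA or reductant present. These conditions convert I69 almost completely. Peroxide without copper closes few of the buried pairs, and a domain lacking a disulfide has nothing to rearrange, so most recording time would be wasted.

Terminal cysteines will be freed by 45 minutes on ice in 20 mM TCEP, which leaves the internal bond intact. After size exclusion, batches will be screened for oxidative damage by intact mass and for aggregation.

Conversion will be scored from long holds at roughly 170 pN, allowing reduced repeats to open too. It will equal the number of 6 nm steps divided by the combined number of 6 and 26 nm steps. The delayed steps of about 4 and 17 nm mark rearrangement and will be reserved for the kinetic analysis.

We will fit their timing by maximum likelihood, allowing for the number of opened, oxidized domains and treating tether loss as censoring.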